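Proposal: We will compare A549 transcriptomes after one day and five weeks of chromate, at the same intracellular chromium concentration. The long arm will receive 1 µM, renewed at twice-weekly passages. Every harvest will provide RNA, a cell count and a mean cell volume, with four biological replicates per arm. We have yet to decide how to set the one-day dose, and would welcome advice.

Review: Most readers will worry that changes in cell size could distort the concentrations, but your volume measurements cover that. I would look harder at the need to equate a new exposure with a much-repeated one, since repetition often delivers less than the first encounter. Volunteers shown successive mood-inducing clips keep reporting the mood, yet its influence on their choices dwindles, and nobody knows why.

Your repeated input is chromate, and your outcome is retained metal. If you assume that this holds steady or builds, you risk overloading the short arm and reporting dose-driven genes as duration-driven.

Passaged A549 cells can in fact settle near a third of their 24 h burden, also without a known explanation. Establish the chronic level first, with weekly readings over two weeks. Multiply an acute test dose by the ratio of chronic to acute burden, subtracting background from both. Expect something near 0.35 µM. Bracket that from 0.1 to 1 µM at the chronic harvest density, interpolate, and verify the match in sister cultures at the final harvest.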